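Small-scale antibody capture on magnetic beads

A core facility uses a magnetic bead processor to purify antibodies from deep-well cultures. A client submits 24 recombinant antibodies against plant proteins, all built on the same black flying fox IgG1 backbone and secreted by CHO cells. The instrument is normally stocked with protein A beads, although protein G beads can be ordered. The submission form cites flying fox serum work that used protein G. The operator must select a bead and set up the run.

Beads recognise the same Fc surfaces as column resins, so the choice follows the construct's subclass in either format. Copying a serum protocol can needlessly exclude protein A, because serum may contain several subclasses whose overall behaviour differs from that of any one. Recombinant black flying fox IgG1 binds both ligands, and protein A usually permits milder elution, at pH 3.0 rather than 2.7.

1. Confirm the subclass, and establish whether each binding claim refers to that subclass or to whole serum. For this backbone, select protein A beads.
2. For any untested backbone, align the Fc with human IgG1 and examine the protein A and G contacts at the CH2–CH3 junction. A mostly conserved footprint warrants a trial of the corresponding bead.
3. Clarify a few cultures for a pilot and reserve samples. Mix the remainder with enough beads to exceed the expected antibody load, allowing the recommended binding time.
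4. Wash in 25 mM Tris, 25 mM NaCl, pH 7.4. Release the antibody in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, remove the beads, neutralise promptly and exchange into PBS.
5. Retain the depleted medium, which is the equivalent of column flow-through. Compare heavy chain in the starting, depleted and eluted samples, since excess light chain remains behind even when capture succeeds. Change to protein G if much intact antibody stays unbound despite spare bead capacity.
6. Verify reduced bands near 50 and 25 kDa and a size-exclusion peak matching human IgG1. The bat heavy chain may run slightly larger and the light chain slightly smaller.
7. Test antigen binding with a secondary shown to recognise the backbone, as anti-bat reagents differ in performance.

Experience with this subclass is limited, and equal recovery on the two ligands is not established. The pilot shows whether recovery is adequate before the whole plate is committed.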